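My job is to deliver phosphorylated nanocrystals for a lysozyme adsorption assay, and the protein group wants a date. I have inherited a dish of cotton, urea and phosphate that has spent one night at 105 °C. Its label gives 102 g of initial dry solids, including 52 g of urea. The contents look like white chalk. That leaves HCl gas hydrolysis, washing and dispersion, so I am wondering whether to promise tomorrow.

I need to add about two days. Despite its chalky appearance, this cotton is probably undercured, and room-temperature HCl gas would blacken it almost instantly and permanently, ruining the assay material. Urea and its labile products take two to three days altogether to decompose at 105 °C.

I will continue heating with ventilation and log the weight past the steady decline, until it nearly settles a little above 102 − 52 = 50 g. Since the tolerable residue is unknown, I will confirm delivery only after a small portion withstands the gas without blackening.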